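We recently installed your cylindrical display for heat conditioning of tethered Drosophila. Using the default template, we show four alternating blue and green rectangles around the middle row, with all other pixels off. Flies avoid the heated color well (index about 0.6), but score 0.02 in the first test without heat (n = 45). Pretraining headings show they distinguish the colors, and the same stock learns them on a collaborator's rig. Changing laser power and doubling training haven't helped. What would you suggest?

I would first raise the rectangles to about 20° above the fly's eye level. On a dark background, colored bars at or below eye level, where the middle row probably puts them, can be distinguishable yet give almost no memory. Your training score doesn't rule this out, because flies can escape heat by reacting to it directly without learning the color.

Make the bars 40° wide and 20° high, with their edges 0.18 and 0.58 times the arena radius above the eye. Level each head under a scaled eyepiece, since an upward tilt cancels the shift in front of the fly. Adjust the two intensities until naive preference is near zero, and return to your original laser power and training length. A typical sequence uses two-minute blocks: two pretest, two training, one test, two training and two test.

Interleave this with the default template, punishing blue in half the flies and green in the rest. About 20 to 25 flies per condition should give a useful first comparison, and a test index of 0.2 to 0.3 would be a good result. The best height may vary with rig and strain, so try 10° and 30° if needed. Ask your collaborator for their stimulus layout, elevation, brightness and timing too, since copying those is the best alternative.

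If memory stays near zero, check these next:

- Heat and color may be out of register. Rotate through 360° without a fly and confirm that they switch together, correcting any offset or lag.
- The test may differ from training. Confirm that closed-loop gain, brightness and color assignment stay the same, with no blank screen or long pause.
- Scoring may be hiding the memory. Look at the two punishment groups separately, since equal and opposite scores suggest a sign error or color bias. Also plot the test in 30-second bins to catch rapid extinction. You can do both today with your existing 45 flies.
- The cue may be too weak. Light the entire display blue or green, switching at each 90° quadrant boundary, with an identical dark vertical stripe centered in each quadrant to steer by.

If it still fails with your collaborator's settings, run one batch, tethered by one person, on both rigs to separate preparation from hardware.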